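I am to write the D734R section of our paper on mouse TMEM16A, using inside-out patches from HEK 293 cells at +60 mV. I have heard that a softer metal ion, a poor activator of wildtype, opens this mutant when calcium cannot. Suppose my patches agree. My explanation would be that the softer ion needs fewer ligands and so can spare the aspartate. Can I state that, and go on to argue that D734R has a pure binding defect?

No, I can do neither, although the effect itself needs no hedging. D734R stays shut in 10 mM calcium and opens robustly in millimolar cadmium, an ion roughly a thousand times less potent on wildtype. Calcium alone would make these working channels look absent.

My explanation is plausible, since cadmium often manages with about four ligands where calcium takes six or more. But it is unproven, and cadmium acting at a separate low-affinity site could give the same trace. Nor does the response tell me whether calcium fails to bind, or binds and fails to open the gate. The binding argument has to go.

What I can show is that the protein reaches the membrane and conducts. I will perfuse the cytoplasmic face at +60 mV with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, with no chelator. If the current washes out and untransfected patches lack it, I will write that D734R forms functional channels with impaired calcium activation, and offer both mechanisms as possibilities in the discussion.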